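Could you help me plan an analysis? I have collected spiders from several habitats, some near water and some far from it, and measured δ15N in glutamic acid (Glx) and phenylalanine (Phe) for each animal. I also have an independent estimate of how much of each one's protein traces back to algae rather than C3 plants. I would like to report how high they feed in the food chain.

Spiders appear to widen the Glx−Phe δ15N gap by only about 1.9‰ over their food, whereas most consumers add about 7.6‰. The standard equation therefore places them roughly 0.75 of a level too low. Count their step separately:

Trophic position = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64

Here β = 3.4f − 8.4(1 − f), and f is your algal fraction. Keep 7.64 as the divisor, because the steps below the spider fractionate normally. The 1.89 rests on limited evidence, so check that your spiders land about one level above their prey.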